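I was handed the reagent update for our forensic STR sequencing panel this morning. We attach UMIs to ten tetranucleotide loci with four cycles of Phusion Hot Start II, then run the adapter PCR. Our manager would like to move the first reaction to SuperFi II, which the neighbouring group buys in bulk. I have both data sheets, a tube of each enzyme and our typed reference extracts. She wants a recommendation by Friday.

A quick sign-off would call these enzymes equivalent and leave our stutter filters too low, so artifacts could look like a second contributor. Both proofread and have binding domains, but that tells me little about slippage. I should budget for about twice the stutter with SuperFi II.

Can I dismiss four cycles? No, they can shift even raw stutter more than the adapter enzyme does. Consensus should cut both backgrounds roughly threefold, leaving the ratio intact, because early slips take over families.

So I will barcode the same single-source extracts with each tube, using our real enzyme and primer amounts and one adapter enzyme. After checking the on-target fraction, I will tally n−1, n+1 and other errors, each divided by assigned reads at that locus. Then I will repeat that on families with three or more reads. Wrong families containing no true sequence will implicate barcoding.

The doubling is not firmly established, so my measurements take priority. Meanwhile I will recommend keeping Phusion, with new thresholds required for any enzyme or lot change.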